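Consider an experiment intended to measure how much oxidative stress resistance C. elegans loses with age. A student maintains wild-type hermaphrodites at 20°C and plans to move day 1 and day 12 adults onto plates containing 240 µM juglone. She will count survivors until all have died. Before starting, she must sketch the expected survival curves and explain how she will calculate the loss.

Her sketch should allow for resistance rising before it falls. On acute juglone, a tentative ranking puts day 3 highest, day 12 lower and day 1 lowest. Her two chosen ages could therefore suggest that aging is protective while missing the decline entirely. This reversal rests on narrow evidence, and laboratories disagree about the trend after day 1, so she should proceed as follows.

1. Pilot the dose and staging, leaving the sketch's time axis schematic until then.
2. Sample adult days 1, 3, 5, 8 and 12. This is the most important change. Day 3 alone is an adequate young group only if the pilot peaks there. Record hours since the final molt, because resistance can improve by day 2.
3. Apply 25 µM FUdR from adulthood to prevent internal hatching, which selectively kills reproductive adults.
4. Stagger the cohorts so that all ages meet one fresh batch of plates together. Score hourly, using at least three biological replicates of twenty worms per age.
5. In parallel, run 2–4 mM paraquat, scored daily, and 37°C heat on plates. Paraquat resistance may also peak on day 3, without the unusual day 1 sensitivity. At 37°C, expect early adults to outlast old ones.
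6. Repeat the early juglone and heat comparisons without FUdR, which can improve heat survival and mask an early decline.
7. Calculate loss from each assay's observed peak: fractional loss = 1 − (median survival at the later age ÷ median survival at the peak).
8. Compare the rankings, treat a reversal confined to juglone as assay-specific, and repeat any surprise before explaining it.

Survival reflects both dose and defense. Young adults feed faster, so pumping rates and dye permeability are informative, although greater juglone uptake remains untested. Protection may also truly strengthen. In liquid assays of worms aged at 25°C on FUdR, resistance can climb until about day 6 at 42°C and day 10 in severe peroxide, where the rise persists despite impaired feeding.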